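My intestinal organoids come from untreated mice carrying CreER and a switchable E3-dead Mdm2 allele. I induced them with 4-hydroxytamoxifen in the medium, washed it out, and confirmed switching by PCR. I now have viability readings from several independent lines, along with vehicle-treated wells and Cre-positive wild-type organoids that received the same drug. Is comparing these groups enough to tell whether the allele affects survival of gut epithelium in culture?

Yes, use the comparison you planned. Matched controls can mislead with this allele when a mouse receives tamoxifen in oil intraperitoneally, because that procedure can injure a gut in which p53 is accumulating and exaggerate lethality. Your donors were never injected, and switching happened in the dish, so that source of injury is absent. Normalize each line's induced wells to its vehicle wells, then compare mutant with wild type, counting each donor as one replicate. Report the result as the allele's effect under your culture conditions.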